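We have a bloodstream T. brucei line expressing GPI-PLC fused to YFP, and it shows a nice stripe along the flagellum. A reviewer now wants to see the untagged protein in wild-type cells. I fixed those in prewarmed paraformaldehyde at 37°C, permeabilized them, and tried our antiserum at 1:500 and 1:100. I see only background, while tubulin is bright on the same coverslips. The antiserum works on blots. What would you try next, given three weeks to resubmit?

Keep the antiserum and get the cells cold before you fix them. Warm formaldehyde probably seals the variant surface glycoprotein coat over GPI-PLC, and detergent won't unseal it. Tubulin is unaffected, and YFP needs no antibody, which would explain everything you describe.

1. Prepare ice-cold PBS (pH 7.5) containing 10 mM glucose and 40 mM sucrose, and flood the culture with five volumes.
2. Collect the cells in a centrifuge precooled to 4°C, wash away the serum, and resuspend gently on ice. Keep glucose present so that they retain their coat.
3. Mix with one volume of chilled 6% paraformaldehyde and wait 10 minutes at 0°C.
4. Wash twice, settle on poly-lysine, and block for an hour using 5% BSA with 0.1 M methylamine. Stain at room temperature.

Look for a broken line next to the flagellar attachment zone, matching your fusion. Include a null mutant for specificity. The sealing explanation is inferred from limited imaging, so verify the effect with your serum by photographing warm-fixed and cold-fixed cells at the same exposure.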